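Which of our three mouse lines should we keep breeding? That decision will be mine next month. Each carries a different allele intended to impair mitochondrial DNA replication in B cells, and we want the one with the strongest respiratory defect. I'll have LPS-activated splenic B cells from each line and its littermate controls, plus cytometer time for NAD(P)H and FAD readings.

Keeping the line with the lowest FAD/(NAD(P)H+FAD) could lose our best model. These defects can leave NAD(P)H near resting levels, raising the ratio while respiration drops. Reports from different labs conflict, so I'll check the direction in each line.

I'll run resting and activated cells with and without 10 mM glucose, then give the glucose-free tubes 10 µM oligomycin. A higher starting ratio with no NAD(P)H rise, beside activated littermate cells that respond, marks a suspected defect. I'll confirm and compare the lines by oxygen consumption, and choose breeders from that.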